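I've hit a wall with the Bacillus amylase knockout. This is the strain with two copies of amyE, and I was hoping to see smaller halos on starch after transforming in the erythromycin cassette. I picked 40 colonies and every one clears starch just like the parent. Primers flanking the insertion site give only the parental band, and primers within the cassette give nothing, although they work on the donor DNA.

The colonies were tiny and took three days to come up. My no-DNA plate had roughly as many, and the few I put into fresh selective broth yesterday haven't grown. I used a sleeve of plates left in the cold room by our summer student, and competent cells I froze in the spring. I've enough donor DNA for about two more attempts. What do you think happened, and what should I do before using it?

Your selection almost certainly failed, and those colonies are untransformed parent. The matching no-DNA plate, missing cassette and lack of growth in broth all fit. The plates may be old, underdosed or poured too hot. With no convincing transformants, the cells may also have lost competence.

Pour fresh plates with new erythromycin stock, added at about 55°C. For B. subtilis, use 1 µg/ml plus 25 µg/ml lincomycin, which suppresses background with erm markers. Streak the parent and a known resistant strain on old and new plates. Parent growing only on the old ones confirms the problem.

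Next, test the frozen cells with spare DNA, such as genomic DNA from a marked strain. If they transform poorly, make a fresh batch. Meanwhile, replenish your donor by high-fidelity PCR across both homology arms, or propagate it in E. coli if it's a plasmid and linearise before use.

For the real attempt, allow about 90 minutes of recovery, with 0.05 µg/ml erythromycin if the marker is inducible. Include a no-DNA plate and pick colonies appearing within two days.

Screen by junction PCR, because disrupting one amyE copy may barely shrink the halo. Expect a parental band too if your flanking primers recognise both copies. Removing the second will probably need another marker.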